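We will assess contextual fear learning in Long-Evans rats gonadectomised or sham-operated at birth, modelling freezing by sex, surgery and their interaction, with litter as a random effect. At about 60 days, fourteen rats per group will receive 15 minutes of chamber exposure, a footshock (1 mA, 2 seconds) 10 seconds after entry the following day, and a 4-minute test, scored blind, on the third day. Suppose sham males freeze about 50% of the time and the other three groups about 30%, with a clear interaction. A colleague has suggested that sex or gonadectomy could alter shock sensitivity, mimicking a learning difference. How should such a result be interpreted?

I first want to know whether the same current is a comparable stimulus in all four groups. Sham males will probably be heaviest, and hormones affect pain sensitivity, so I can't assume that differences cancel. A constant-current source largely compensates for skin resistance, but not for perception.

For the colleague's explanation to work, though, females and castrated males would have to find the shock considerably weaker, enough to lose two fifths of their freezing. Female rats generally flinch and jump at lower currents than males, and early castration tends to move males in that direction. At this moderate training strength, that should give equal or greater conditioning, the opposite of the result. Also, 1 mA for two seconds is well above ordinary response thresholds. I think unequal sensitivity is unlikely to explain the gap, and comparing activity bursts during the shock would be a cheap check.

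I also wonder whether freezing reports fear equally across groups. Spontaneous freezing is usually only a few percent, too little to supply 20 points. More active fear responses, such as darting, could contribute, but they would have to displace about 48 seconds of freezing. That seems unlikely in a context test after a single shock, although freezing alone cannot fully separate memory from its expression.

I would interpret the interaction as a testis-dependent sex difference in contextual fear conditioning, measured by freezing. Neonatal castration lowers males by about 20 points to the female level, while ovariectomy has no detectable effect. Since ten seconds allows little new learning about the chamber, the task depends on retrieving the previous day's context memory and linking it to shock, and the difference could lie in either step. The gonads were absent from birth through testing, so I would not assign the effect specifically to neonatal, pubertal or adult hormone action.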